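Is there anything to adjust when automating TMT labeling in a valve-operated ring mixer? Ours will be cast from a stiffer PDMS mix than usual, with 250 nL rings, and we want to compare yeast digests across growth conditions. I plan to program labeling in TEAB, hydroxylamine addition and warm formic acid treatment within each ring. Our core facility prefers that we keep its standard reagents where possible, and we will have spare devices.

Program a Tris quench of about an hour before the acid. Hydroxylamine followed by formic acid causes bubbles and darkening in PDMS channels, and bubbles can obstruct circulation. This is known for one chip design. Its extent with your formulation and rings isn't established, so don't count on being spared.

Tris consumes surplus TMT and avoids both effects with TEAB and formic acid still in use. For reference, chambers of about 100 nL coated with dodecyl maltoside work with 20 nL of 200 mM Tris for one hour after labeling, then 10% formic acid to 5% final and 55 minutes at 40 °C. Your larger rings will need their volumes adapted.

If the facility requires hydroxylamine, check it on a spare device first. Fill blank rings with labeling buffer, add hydroxylamine to half, and give the others an equal volume of Tris. Incubate, acidify and warm them identically, then compare bubbling and darkening. Otherwise, go straight to Tris for your yeast samples.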